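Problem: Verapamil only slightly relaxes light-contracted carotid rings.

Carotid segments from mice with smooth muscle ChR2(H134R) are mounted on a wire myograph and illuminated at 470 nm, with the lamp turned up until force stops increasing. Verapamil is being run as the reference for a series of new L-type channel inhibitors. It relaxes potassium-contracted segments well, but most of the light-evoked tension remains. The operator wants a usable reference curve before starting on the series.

Most people first make fresh stock or add more drug. Neither helps if the contraction no longer needs L-type channels. Weak illumination opens those channels by depolarizing the muscle, whereas strong illumination seems to supply calcium through ChR2 itself. Raising the dose then mainly invites off-target effects. The remedy is to find the lamp settings at which a saturating blocker removes the contraction.

1. Put a power meter where the segment sits and calibrate irradiance. Add neutral density filters if output is unsteady near 0.01 mW/mm².
2. Measure plateau tension between 0.01 and 7 mW/mm², spacing the settings closely under 0.2. Allow about seven minutes of continuous light each time, because force develops slowly.
3. Run the series again in 1 µM nifedipine, which should almost eliminate the KCl response.
4. Fit both series separately to T = Tmax/[1 + (EL50/I)^s], with I the irradiance, EL50 its half-maximal value, and s the slope. Expect a large rightward shift with little loss of maximum.
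5. Compute 1 − T(blocked)/T(control) across the range. The brightest setting that still gives about 95% block is your upper limit.
6. Set the lamp below that limit and accept the smaller contraction. This is the change that matters most. Before using more than 0.1 mW/mm², verify that intracellular pH holds steady, since ChR2 conducts protons and long exposures can alkalinize cells.
7. Repeat verapamil on fresh segments, with nifedipine in a parallel bath. Reduce the light again if that bath retains substantial tension.

Segments lacking ChR2 cannot exclude these artifacts, because both require the opsin. Direct calcium entry is an inference from pharmacology, but the two curves test your usable range directly. Repeat them whenever the vessel, line, or rig changes. Check that each drug tolerates blue light, and verify new inhibitors by measuring calcium currents.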